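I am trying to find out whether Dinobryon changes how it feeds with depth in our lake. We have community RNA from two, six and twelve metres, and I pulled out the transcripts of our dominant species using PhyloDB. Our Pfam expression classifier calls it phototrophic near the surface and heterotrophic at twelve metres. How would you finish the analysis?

Bin the same proteins again with EukProt, checking that it covers your species and keeping all settings identical, then reclassify. Genes missing from a reference look unexpressed, so the database alone could produce your depth contrast. Agreement counts for less if both databases use the same source transcriptome.

Within each bin, sum transcripts per million by KEGG pathway and compare photosynthesis with digestion across depths. Report a predicted change only if both databases show it and the pathways fit. Otherwise, leave it unresolved. Confirming feeding requires ingestion measurements.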